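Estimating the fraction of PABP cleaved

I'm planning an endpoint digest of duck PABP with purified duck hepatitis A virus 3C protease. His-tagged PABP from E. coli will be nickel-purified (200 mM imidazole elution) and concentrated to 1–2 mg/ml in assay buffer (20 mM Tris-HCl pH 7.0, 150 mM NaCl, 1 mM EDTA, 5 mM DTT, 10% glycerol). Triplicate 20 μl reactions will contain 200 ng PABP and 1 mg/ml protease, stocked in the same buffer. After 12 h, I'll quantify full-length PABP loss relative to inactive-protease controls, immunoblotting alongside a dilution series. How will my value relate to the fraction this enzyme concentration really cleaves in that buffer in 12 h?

Let's first work out what is in the tube. We have 10 μg/ml PABP, roughly 0.14 μM, against roughly 50 μM protease. Could imidazole from the column alter cleavage? Our PABP stock is diluted 100- to 200-fold, so even with no removal we would carry over only 1–2 mM, and exchange into assay buffer lowers that further. We would probably need tens of millimolar or more to disturb this cysteine protease appreciably, so we can dismiss it.

Could PABP disappear without being cleaved by 3C? Dilute protein can stick to tubes or meet contaminating proteases over 12 h. However, 1 mg/ml protease acts as a carrier, and the matched inactive-protease control shares those background losses. On the blot, full-length PABP at about 70 kDa runs well clear of the protease, and the dilution series converts band intensity into amount.

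So one minus the ratio of full-length PABP in active and inactive reactions should match the fraction really cleaved, within blot error, with no substantial bias either way. Any decline in enzyme activity overnight is part of the endpoint we asked about. If the band falls below our lowest quantifiable standard, we report cleavage as a lower bound.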